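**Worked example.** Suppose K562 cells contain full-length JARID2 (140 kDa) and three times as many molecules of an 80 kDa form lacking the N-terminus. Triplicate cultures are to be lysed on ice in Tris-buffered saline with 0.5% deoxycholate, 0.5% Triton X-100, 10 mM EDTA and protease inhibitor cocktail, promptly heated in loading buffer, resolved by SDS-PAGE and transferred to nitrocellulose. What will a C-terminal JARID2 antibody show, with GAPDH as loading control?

Let's follow JARID2 out of the cell. Once the detergents open the membranes, it meets proteases that could clip full-length protein into a smaller C-terminal fragment. To distort our ratio appreciably, they would need to cut a sizeable share before heating. We have ice, inhibitors, EDTA and only a short wait, so that is unlikely.

Could one form stay behind on chromatin? That would matter if we discarded a pellet holding much more of one than the other. Deoxycholate and Triton in saline should extract both reasonably well, so we might expect a modest bias, with no particular reason to lose either band.

After heating in SDS, both forms expose the same C-terminal epitope. Signal therefore follows molecule number, regardless of mass. The larger form may transfer somewhat less efficiently, which makes the ratio approximate without changing the pattern.

We should see two bands in each of the three lanes, one near 140 kDa and one near 80 kDa, with the lower band roughly three times as intense on an unsaturated exposure. It will account for about three quarters of the JARID2 signal. GAPDH should give an even band near 36 kDa.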